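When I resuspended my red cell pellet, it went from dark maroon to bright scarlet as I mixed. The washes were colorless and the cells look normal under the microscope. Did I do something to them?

No, you just oxygenated them. Hemoglobin in a packed pellet is often partly deoxygenated and dark, and mixing with aerated buffer turns it scarlet. Suspended cells also scatter more light, so they look brighter. Colorless washes and normal morphology tell you they're intact, so carry on. They may darken again as they settle in the fridge, and a gentle inversion before pipetting will even out the suspension.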